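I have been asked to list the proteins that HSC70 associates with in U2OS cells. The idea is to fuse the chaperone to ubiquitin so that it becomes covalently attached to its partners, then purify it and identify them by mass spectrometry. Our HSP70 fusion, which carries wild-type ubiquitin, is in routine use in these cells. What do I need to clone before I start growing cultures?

The usual shortcut is to swap the new coding sequence into the working plasmid, but here that would leave me with almost no significant partners. HSC70 fused to wild-type ubiquitin fails as a trap in U2OS cells. Change ubiquitin's lysine 48 to arginine (K48R), and it yields hundreds or more. HSP70 works with either ubiquitin, so its good behavior is no reassurance, despite the 85% identity between the two chaperones.

I therefore need two plasmids. One is HSC70 fused to K48R ubiquitin. The other is the same fusion, also K48R, without ubiquitin's last two glycines. That ΔGG control cannot conjugate, and I will call partners by their enrichment over it. I will sequence both, then blot for the bait and its ladder of conjugates before scaling up.

With the shortcut, I could spend the whole instrument booking on a nearly blank list, and then be tempted to conclude that HSC70 is much choosier than HSP70. I will order the mutagenesis primers today and collect samples once the K48R pair is ready.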